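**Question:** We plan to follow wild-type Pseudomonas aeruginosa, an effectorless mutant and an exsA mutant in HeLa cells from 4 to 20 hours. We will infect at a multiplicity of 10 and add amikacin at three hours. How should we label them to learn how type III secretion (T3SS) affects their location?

**Best answer:** Your label must work while the bacteria are active, and anything added to permit a measurement can move the value. Urethane anaesthesia, for instance, inexplicably slows the rhythm recorded from degenerating mouse retinas.

Your equivalent would be arabinose-inducible GFP. Inducing it can reduce secretion and cytoplasmic spread, also for unknown reasons. The exsA mutant remains vacuolar anyway, so uniform labelling makes the T3SS seem less important than it is.

Put a T3SS-promoter GFP reporter in wild type and the effectorless strain. Use inducible GFP only for the exsA mutant, which cannot activate that reporter, adding arabinose to 1% at 3.5 to 3.75 hours. Don't compare brightness across promoters, and state that the reporter misses T3SS-off bacteria, thereby undercounting those in vacuoles.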